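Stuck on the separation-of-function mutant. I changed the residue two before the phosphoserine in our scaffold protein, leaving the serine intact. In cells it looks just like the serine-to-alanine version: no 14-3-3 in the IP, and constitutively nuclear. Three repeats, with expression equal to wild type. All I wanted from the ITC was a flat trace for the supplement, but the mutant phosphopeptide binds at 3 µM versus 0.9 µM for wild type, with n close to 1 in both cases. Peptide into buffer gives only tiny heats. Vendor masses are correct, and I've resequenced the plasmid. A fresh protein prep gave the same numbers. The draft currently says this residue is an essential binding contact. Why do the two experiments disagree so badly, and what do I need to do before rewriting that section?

Your mutation probably reduces phosphorylation of the serine in cells. Many kinases read the minus-two position, and the synthetic phosphopeptide bypasses that step. Weaker binding may also expose the phosphate to phosphatases. Occupancy is roughly the phosphorylated fraction times P/(Kd + P), where P is free 14-3-3, so moderate defects in both can look like a knockout. The ITC looks sound, and a threefold loss doesn't support an essential contact.

Immunoprecipitate wild type, mutant and serine-to-alanine, then compare phosphorylation by targeted mass spectrometry or Phos-tag, including a phosphatase-treated control. A phosphospecific antibody could miss the mutant, so validate it on your two phosphopeptides first.

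If phosphorylation is reduced, write that the residue promotes phosphorylation and contributes modestly to affinity. An in vitro kinase assay would separate poor kinase recognition from faster dephosphorylation or nuclear sequestration. Keep it short, since long incubations hide rate differences.

If it's normal, compare binding of the phosphorylated full-length proteins, since threefold could matter near a threshold and be exaggerated by IP washes. Either way, drop "separation of function" for now.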